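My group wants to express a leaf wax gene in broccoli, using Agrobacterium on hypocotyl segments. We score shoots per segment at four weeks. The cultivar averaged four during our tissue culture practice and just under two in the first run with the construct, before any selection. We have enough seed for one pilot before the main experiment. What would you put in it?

Infection probably explains that drop, and adjusting only the later plates could miss a remedy. Sow some donor seed on 50 µM tenoxicam, then withdraw it. In Chinese cabbage, this adds around a third to shoot yield, while dosing at co-cultivation or shoot induction adds nothing. Responses across Brassica are inconsistent, so give broccoli each timing separately, alongside solvent and uninfected controls.

Also try several higher NAA levels on inoculated segments, holding cytokinin steady. Infected tissue can need more auxin than your practice cultures did. Choose by shoots per infected segment.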